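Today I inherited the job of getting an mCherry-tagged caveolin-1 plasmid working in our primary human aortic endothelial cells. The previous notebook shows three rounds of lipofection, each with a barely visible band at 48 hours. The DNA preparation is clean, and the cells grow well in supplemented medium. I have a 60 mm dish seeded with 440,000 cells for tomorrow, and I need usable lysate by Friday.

Above all, I must keep 5 µM MRT67307 on the cells from lipofection until about 24 hours, which means adding it again after rinsing off the complexes at 4 hours. It inhibits TBK1/IKKε, through which sensed plasmid DNA probably shuts down its own expression. Simply repeating the old protocol would leave that brake on. At 2.5 µg per million cells, I need just 1.1 µg DNA, and my supplemented medium can stay. I'll give the cells one drug-free day before lysing at 48 hours, hoping for about four- to fivefold more protein.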